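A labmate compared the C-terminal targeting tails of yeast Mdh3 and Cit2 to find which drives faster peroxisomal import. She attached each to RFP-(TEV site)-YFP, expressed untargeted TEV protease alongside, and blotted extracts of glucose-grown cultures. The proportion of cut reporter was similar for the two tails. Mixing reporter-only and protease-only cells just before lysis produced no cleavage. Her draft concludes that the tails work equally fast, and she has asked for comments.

A reporter cut inside a peroxisome gives the same bands as one cut in the cytosol, but its RFP ends up in a different place. RFP released before import has no tag and stays outside, whereas RFP released afterwards is already enclosed.

The draft assumes that only the first kind of cutting occurs. Yet peroxisomes take up folded proteins with their binding partners, and TEV probably travels in on the reporter. Direct evidence for this is lacking, but her mixing control cannot exclude it, since it tests only what happens in the extract. Similar bands remain compatible with a gap of around tenfold in import before cleavage. She should settle the question by locating the RFP.

1. Express both reporters at one fixed level, against protease levels spanning roughly two orders of magnitude and a no-protease control.
2. Collect confocal images. Confirm that YFP is punctate throughout and that RFP is punctate in the control. These puncta show successful targeting but do not establish speed.
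3. Pick a single protease level that leaves measurable RFP in both cytosol and puncta for both tails.
4. Define peroxisomes from the YFP channel. After subtracting background, calculate B as mean peroxisomal RFP divided by mean cytosolic RFP.
5. Convert this to the fraction imported before cleavage, f = Bv/(Bv + 1 − v), using about 0.0085 for v, the peroxisomal fraction of cell volume.
6. Favor the tail with greater f. The figures will be rough, because peroxisomes approach the resolution limit and their volume depends on growth conditions.

For independent support, she can put each tail on VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against matched pex5Δ strains at several expression levels. VioE's substrate crosses the membrane poorly, so less pigment means better sequestration. She should also test the winner on her eventual cargo. Meanwhile, the draft should describe relative speed as unresolved.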